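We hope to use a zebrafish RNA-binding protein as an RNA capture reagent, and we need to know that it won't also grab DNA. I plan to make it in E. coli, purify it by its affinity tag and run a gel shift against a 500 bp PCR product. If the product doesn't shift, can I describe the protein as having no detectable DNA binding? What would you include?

Treat the protein with RNase before it sees the PCR product. Begin at 0.5 units of RNase A with 20 units of RNase T1 for every 500 ng, allow 30 minutes at 37°C, and adjust as necessary. Assay it beside an enzyme-free incubation of the same batch. Add an RNase-and-probe lane, because RNase A can bind DNA, and a probe-free lane of treated protein to reveal carried-over DNA.

The treated protein must remain soluble and show no RNA on a stained agarose gel. Otherwise, try anion exchange or on-column washing in 4–8 M urea with refolding, then inspect it again.

An untreated negative falls short because apparently pure RNA-binding proteins can contain E. coli RNA. In coilin, that RNA withstands even SDS gel purification and weakens or conceals DNA shifts. This masking is established for coilin alone, so for your protein it is a possibility to exclude.

Why does the RNA interfere? It might occupy the surface that DNA needs, but that is a guess, and the plan is the same whatever the mechanism. Make your claim when soluble, RNA-free protein leaves the product unshifted.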